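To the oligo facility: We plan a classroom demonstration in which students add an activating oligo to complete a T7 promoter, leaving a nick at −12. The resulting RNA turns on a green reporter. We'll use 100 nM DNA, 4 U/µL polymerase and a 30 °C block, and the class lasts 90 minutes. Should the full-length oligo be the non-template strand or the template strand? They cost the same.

Thanks for asking before ordering. Your options spell out the same binding site and differ only in which side of the helix is interrupted. A protein needn't treat those sides alike, so matching sequences don't guarantee matching speeds.

Here the protein is T7 polymerase, and you might expect it to need the strand it reads in one piece. In fact, at 30 °C, a template nick at −12 performs close to an intact promoter, while a non-template nick roughly doubles RNA-driven response times. Weaker binding may be why, but that is unproven. A signal that could develop within the hour might then arrive after your students have left.

Please order the non-template strand full length, covering an upstream docking arm, the whole promoter and the transcribed region. The template oligo should cover the transcribed region and have its 3′ end at −12. The activator supplies the remaining template bases and pairs with the arm. Have students add at least one activator per gene, and time a rehearsal beside a tube without activator.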